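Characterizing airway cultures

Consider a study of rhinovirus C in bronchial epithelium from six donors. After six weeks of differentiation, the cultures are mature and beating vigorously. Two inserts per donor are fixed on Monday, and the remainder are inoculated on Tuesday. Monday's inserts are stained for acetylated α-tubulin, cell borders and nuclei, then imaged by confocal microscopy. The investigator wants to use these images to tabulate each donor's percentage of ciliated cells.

An apical tuft identifies a ciliated cell only as long as the cell keeps its tubulin in place. Within 12 hours of rhinovirus C infection, that staining can disperse although the lineage marker FOXJ1 remains. Infected cells are therefore better identified by FOXJ1, with cilia recorded separately. Laboratories differ on this effect, so anyone scoring infected material should check it against matched mocks.

Here, the imaged inserts were fixed a day before inoculation. The virus cannot have altered them, and they are mature, so ordinary tuft counting is appropriate and no further stain is needed.

Select several fields per insert without regard to how well ciliated they look. Use the cell borders to outline each cell reaching the apical surface, and mark it as ciliated if it carries a clear tuft. Divide tufted cells by all surface cells counted and multiply by 100. Average the two inserts to obtain one value per donor, and state in the table that the values describe surface cells before inoculation.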